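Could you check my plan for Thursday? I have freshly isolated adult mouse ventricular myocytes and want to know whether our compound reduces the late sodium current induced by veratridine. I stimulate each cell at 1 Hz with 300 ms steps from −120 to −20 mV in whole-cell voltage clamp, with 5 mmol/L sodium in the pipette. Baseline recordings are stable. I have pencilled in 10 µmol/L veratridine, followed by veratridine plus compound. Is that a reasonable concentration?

Yes, start at 10 µmol/L. Micromolar veratridine is a problem in intact, paced myocytes, where longer depolarizations and sodium gain build into calcium overload, so that nanomolar doses can suffice. Your clamp sets the voltage and your pipette dialyzes sodium, which removes that amplification. You need enough modified channels to give a measurable current.

Record baseline, veratridine, veratridine plus compound, and veratridine alone again, letting the current settle each time. Finish with a saturating dose of tetrodotoxin, subtract that trace, and compare late current over the same interval within each cell.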